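A sorter's DNA gate is there to help select individual white blood cells for sequencing. Mouse red cells have no nucleus and probably ride through with them, adding haemoglobin RNA to wells still labelled as single cells. Any method that recognises a package without inspecting its membership can overlook additions in this way.

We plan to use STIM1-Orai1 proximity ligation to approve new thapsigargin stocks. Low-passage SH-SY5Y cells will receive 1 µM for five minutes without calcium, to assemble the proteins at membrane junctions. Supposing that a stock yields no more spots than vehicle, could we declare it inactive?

This test also tallies packages that can take in extra members and still score once. Read spot for well, and recruited pairs for accompanying cells, except that these additions are wanted signal. Whether pairs really share spots is untested, but we might discard a good stock.

An unchanged count cannot condemn it, because depletion can increase spot size alone. Labs get differing results, so establish what happens here:

1. Process a proven stock, vehicle and single-antibody controls together, with equal amplification times.
2. Take unsaturated images and set one threshold from the single-antibody samples.
3. Record count, area and intensity, without watershed or a tight size limit.
4. Choose the measure that most reliably distinguishes proven stock from vehicle, and only then judge new stocks by it.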